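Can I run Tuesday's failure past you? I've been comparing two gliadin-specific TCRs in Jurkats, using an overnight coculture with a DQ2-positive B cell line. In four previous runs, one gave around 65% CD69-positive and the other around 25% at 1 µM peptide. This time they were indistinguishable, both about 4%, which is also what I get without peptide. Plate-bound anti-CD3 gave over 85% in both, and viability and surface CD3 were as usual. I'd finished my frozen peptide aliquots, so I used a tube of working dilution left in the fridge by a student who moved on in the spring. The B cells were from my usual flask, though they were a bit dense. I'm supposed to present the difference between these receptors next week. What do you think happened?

My best bet is that the old peptide dilution had gone off. Dilute peptide can degrade or stick to plastic over months, and you can't be sure what the student made. The anti-CD3 result shows both lines still signal, so Tuesday doesn't undermine your four good runs.

Order peptide today, checking that it's the same deamidated form, and run a crossed test with your stronger receptor:

- Compare fresh and fridge peptide at 1 µM. If only fresh works, discard the tube and freeze single-use aliquots.
- Test both on your current B cells and a healthy, low-density culture, since overgrowth can impair presentation. If neither works, stain for HLA-DQ and thaw an early vial.

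Next week, present the four runs, noting that a fifth gave no antigen response with an unverified peptide.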